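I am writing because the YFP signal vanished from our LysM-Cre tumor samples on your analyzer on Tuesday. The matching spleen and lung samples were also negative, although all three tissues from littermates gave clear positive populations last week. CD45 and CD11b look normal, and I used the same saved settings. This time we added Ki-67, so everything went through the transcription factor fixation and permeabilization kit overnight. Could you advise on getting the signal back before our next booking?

The overnight fixation and permeabilization is almost certainly responsible. YFP is a soluble protein, and transcription factor buffers let it leak out before it is adequately crosslinked, while also dimming what remains. Loss in all three tissues with normal surface staining fits this well.

For the next run, stain for viability and surface markers, then prefix in 2% methanol-free formaldehyde for 15 to 20 minutes at room temperature. Wash, use the kit fixative for 30 minutes, and stain for Ki-67. If you need an overnight pause, hold the cells in staining buffer at 4°C after prefixing and washing.

Before your booking, split one reporter spleen into unfixed, kit-only and prefixed-plus-kit aliquots. Try 5, 15 and 30 minutes of prefixation, since longer times retain more YFP but can weaken nuclear staining. Signal in unfixed cells that disappears with the kit alone confirms the cause. If the unfixed cells are also negative, check the genotype and have the YFP detector and filter checked.

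Should YFP remain dim, add an Alexa Fluor 488 anti-GFP antibody alongside Ki-67, as it recognizes retained YFP. Failing that, sort live YFP-positive and negative cells before fixing. Tuesday's YFP is unlikely to be recoverable, but the other markers should still be usable.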